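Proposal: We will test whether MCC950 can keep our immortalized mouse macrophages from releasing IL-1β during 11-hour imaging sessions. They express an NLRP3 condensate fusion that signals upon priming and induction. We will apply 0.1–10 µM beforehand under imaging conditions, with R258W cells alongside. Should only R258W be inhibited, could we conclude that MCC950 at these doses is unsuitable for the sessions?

Review: A degraded stock would be the usual objection, but inhibition of R258W would dispose of it.

I did pause over interpreting a negative drug result for a protein activated by a scaffold. Imposed assembly can undermine compounds that stabilise an off state. Clustered, trigger-free NLRP3 can ignore MCC950, probably because its closed conformation slackens, while still signalling through NACHT and responding to other inhibitors. That may well happen here.

It misleads, however, only when failure of the drug is turned into a claim about how the protein signals. You ask just whether this drug stops release in these cells during these sessions, and you will measure exactly that. Continued secretion disqualifies it whatever the explanation. Go ahead with the titration as proposed, compare each line with its own vehicle, and rule out MCC950 for the sessions if the fusion's curve is flat.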